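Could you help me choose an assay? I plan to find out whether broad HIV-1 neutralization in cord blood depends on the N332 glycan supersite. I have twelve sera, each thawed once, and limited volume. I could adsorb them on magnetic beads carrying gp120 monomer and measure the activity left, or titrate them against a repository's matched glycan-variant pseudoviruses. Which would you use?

Your first option judges recognition of an assembled surface from one purified ingredient. Binding that relies on the native arrangement tends to be underestimated that way. In malaria work, antibody too dilute to make white cells ingest protein-coated beads can still make them ingest real parasites, possibly because the real coat displays the protein better.

Your beads could likewise overlook antibodies that recognize N332 on the virus, perhaps owing to trimer shape or glycan differences. You would score those sera as negative.

Take the second option, since feeble gp120 depletion is no proof that N332 is uninvolved. Include both single and double supersite knockouts, each with its parent, and use enough strains to see losses in more than three. The evidence from adult plasma varies by laboratory, and extending it to cord blood is a suspicion. Check by adsorbing any spare serum and comparing the answers, but base your assignments on consistent knockout effects.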